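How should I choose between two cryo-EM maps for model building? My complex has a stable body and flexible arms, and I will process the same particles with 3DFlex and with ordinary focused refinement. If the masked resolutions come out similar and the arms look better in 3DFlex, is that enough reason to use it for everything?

No. Better arms and a tidy masked FSC can coexist with spurious high-resolution correlation in the unmasked 3DFlex curve. Plot unmasked and tightly masked FSCs to Nyquist for both maps. If neither unmasked curve misbehaves, pick the better density.

If only 3DFlex shows a shelf or upturn, using both maps gets the job done, whether or not the coordinates end up better for it. Low-pass the 3DFlex map slightly coarser than the arms' resolution, well away from the suspect frequencies, and build just the arms there. Build the body into the conventional map and refine the whole model against it.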